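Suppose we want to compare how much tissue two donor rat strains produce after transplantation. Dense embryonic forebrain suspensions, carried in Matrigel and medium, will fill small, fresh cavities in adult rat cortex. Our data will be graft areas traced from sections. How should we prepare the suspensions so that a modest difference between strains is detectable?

Measured area reflects both donor growth and cavity filling. Inconsistent filling adds variance, and the animals needed scale with variance ÷ difference². We should therefore choose the carrier for consistency over firmness. In mice, 1:4 Matrigel to medium gives more consistent grafts than the gap-prone 1:2 and 1:3, and larger ones than 1:3 or 1:5. The cause is unresolved, labs' results vary, and rats need their own check. Compare 1:4 with your standard carrier, rating area, scatter and gaps blind after two weeks. Choose 1:4 unless the standard matches or outperforms it.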